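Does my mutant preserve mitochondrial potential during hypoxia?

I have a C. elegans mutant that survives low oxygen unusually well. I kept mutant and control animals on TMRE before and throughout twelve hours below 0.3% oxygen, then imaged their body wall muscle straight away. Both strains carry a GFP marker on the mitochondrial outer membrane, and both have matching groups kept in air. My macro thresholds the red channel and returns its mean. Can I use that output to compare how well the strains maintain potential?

Measure TMRE only in the parts of the mitochondria that lie outside bright puncta, and score the puncta independently. An exposure like yours generates protein aggregates inside mitochondria, whatever reporter is present, and these stain with TMRE. Your threshold preferentially selects them. A strain with more aggregates could therefore seem to hold its potential better.

When spots cover a fraction f of the mask at r times the surrounding brightness, they raise the mean by the fraction f(r − 1). As a hypothetical example, 5% coverage at fivefold brightness adds 20%.

Rebuild the macro as follows.

1. Start with stacks that show spots clearly and contain no saturated pixels.
2. Subtract a fixed background from matched animals given no dye, and work on individual focused planes.
3. Segment generously on GFP, so that mitochondria with little TMRE still count.
4. In the red channel, find small, round objects brighter than the mitochondrion around them. Calibrate size, shape and contrast limits against images annotated blind, then freeze them for all four groups.
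5. Grow these objects by about the width of your optical resolution and subtract them from the GFP mask.
6. Calculate the median remaining red intensity per animal, relative to the same strain in air that day.
7. Output the removed area fraction and the number of puncta per field. Projections are fine for this count.

This correction still needs validating on your images, since the true bias is unmeasured. Check that overlays show few removals in air, and see whether the strain difference changes when you vary detection or switch it off. Use an aggregate reporter to make sure the macro is not simply catching fragmented, polarized mitochondria. Add FCCP to confirm that the remaining fluorescence collapses, and watch the spots too, because their dependence on potential is unknown.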